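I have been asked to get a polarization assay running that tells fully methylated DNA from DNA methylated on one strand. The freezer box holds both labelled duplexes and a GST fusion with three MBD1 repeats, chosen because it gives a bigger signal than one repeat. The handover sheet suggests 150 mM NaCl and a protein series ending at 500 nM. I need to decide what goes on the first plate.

A bigger signal only helps me if the duplexes differ. At 150 mM NaCl, I should expect this fusion to bind both about equally, probably because the repeats strengthen nonspecific electrostatic attraction. More salt suppresses that but also lowers affinity, so I must extend both ranges on the sheet.

My first guess will be 400 mM NaCl and 1.5 µM fusion, with 15 nM duplex in 20 mM HEPES, pH 7.4, and 0.5 mM each of EDTA and DTT.

Around that, I will titrate protein to several micromolar against each duplex at 150, 300, 400 and 450 mM NaCl. I want a large ratio of fitted dissociation constants, with the fully methylated curve still nearing its plateau. Their geometric mean, √(Kweak × Ktight), sets my working protein concentration. Then I will check linearity with 0–100% mixtures after 10–15 minutes.

The 150 mM rows stay in because experience elsewhere is mixed and my sequence may behave differently. I cannot count on competitor DNA as a shortcut, since that substitution is untested.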